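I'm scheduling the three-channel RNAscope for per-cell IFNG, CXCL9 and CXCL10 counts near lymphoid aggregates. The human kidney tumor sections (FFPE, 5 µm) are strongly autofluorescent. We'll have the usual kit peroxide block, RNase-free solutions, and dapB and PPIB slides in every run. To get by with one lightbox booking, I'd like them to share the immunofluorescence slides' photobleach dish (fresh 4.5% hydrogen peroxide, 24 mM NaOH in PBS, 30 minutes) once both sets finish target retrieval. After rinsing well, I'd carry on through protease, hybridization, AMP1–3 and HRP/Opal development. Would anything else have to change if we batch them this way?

The bleach is there to destroy fluorescent pigments, but it would reach these sections just after retrieval has loosened crosslinks and exposed their RNA. Peroxide partly buffers the NaOH, so the bath is probably near pH 10, where hydrolysis alone might be modest in 30 minutes. However, it also contains over one molar peroxide, under a warming lamp, in tissue often rich in iron from hemorrhage. Those conditions favor radicals that oxidize bases and cut RNA. Many antibody epitopes tolerate this, so success with immunofluorescence says little about transcripts, and rinsing cannot reverse the damage.

The kit's peroxide block offers little reassurance, because it is brief, is not alkaline and comes before retrieval. RNase-free solutions prevent enzymatic degradation only, and even that protection weakens in a dish shared with ordinarily handled slides. Carryover into the protease or HRP steps is not a serious concern after thorough rinsing, and the Opal dyes arrive too late to be bleached. The vulnerable component is the target itself.

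RNAscope tolerates some fragmentation, but each dot still needs several probe pairs bound to intact sites, and FFPE RNA has already used up part of that margin. Losing a few dots could turn an IFNG-positive cell negative while abundant CXCL9 still looks convincing. The dapB slide would stay clean, and PPIB could pass despite substantial loss. How much signal would disappear is uncertain, but per-cell counts are directly exposed to that risk. Moving the bleach to the end would endanger the Opal signal instead.

Keep the RNAscope slides out of the dish, and give the single lightbox booking to the immunofluorescence set. Take the RNAscope sections through the standard kit sequence, and handle their autofluorescence at imaging by spectral unmixing against an adjacent section processed without dyes. Put IFNG in a far-red channel, where kidney background is usually lower.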